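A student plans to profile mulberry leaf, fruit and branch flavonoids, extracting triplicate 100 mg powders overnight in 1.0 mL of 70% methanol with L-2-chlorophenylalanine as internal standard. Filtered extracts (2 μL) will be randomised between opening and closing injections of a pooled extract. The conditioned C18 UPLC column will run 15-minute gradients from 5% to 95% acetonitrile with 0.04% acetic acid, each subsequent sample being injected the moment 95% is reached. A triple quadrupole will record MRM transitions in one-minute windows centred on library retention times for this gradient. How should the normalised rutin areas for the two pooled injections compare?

If I imagine this run giving a wrong tissue profile after a perfect-looking opening injection, I have to ask what that injection could not test. It enters a conditioned column at 5% acetonitrile. Every later sample is injected the moment the previous gradient reaches 95%, so the opening pool says nothing about the conditions the others meet.

My first thought is ordinary drift in sensitivity or retention. Over roughly three hours, I would expect signal changes of perhaps 5 to 15% and retention shifts of a few seconds. Normalisation, randomisation and one-minute windows should largely cope with that.

The missing re-equilibration is much more serious. Even if the pump switches instantly to 5%, the column and the tubing ahead of it still contain strong solvent when the sample enters. Restoring the starting conditions takes roughly five to ten column volumes plus the dwell volume, typically a few minutes. Rutin is a polar glycoside that elutes at roughly 15 to 25% acetonitrile, so it will travel with the strong solvent and emerge near the void. A shift of just over half a minute would take it outside its window, and I expect a shift of minutes. An autosampler delay might help by accident, but the plan provides for none.

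Normalisation cannot recover an unrecorded peak. Chlorophenylalanine will also lose retention and probably miss its window, leaving noise divided by noise. The closing pool would expose this, but only after all the samples had run.

I therefore expect a normal rutin peak in the opening pool and little or none in the closing pool, whose normalised area will be meaningless or undefined. The intervening tissue samples will be compromised too. The student should add a short wash, return to 5% and hold for roughly three to five minutes, then confirm with consecutive pooled injections that rutin and the standard stay centred in their windows.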